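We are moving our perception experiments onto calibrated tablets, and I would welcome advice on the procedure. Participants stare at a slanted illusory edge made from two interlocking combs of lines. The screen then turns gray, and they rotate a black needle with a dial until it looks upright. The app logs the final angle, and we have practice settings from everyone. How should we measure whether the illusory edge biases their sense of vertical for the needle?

Keep lines on the screen during the adjustment. Whatever the response method, replacing a striped background with gray can suppress the aftereffect, even with average luminance unchanged.

Turn the combs into uninterrupted lines lying midway between the original teeth, so that the edge disappears. Change nothing else about the lines, field or window, and draw the needle above them. Add a variant whose lines finish raggedly before reaching the needle, to exclude crossings as the cause. Compare these with gray and with jittered perpendicular dashes totaling the ragged variant's line length, all equally bright on average.

Randomize starting angles, readapt before each setting, and counterbalance blocks. For each background, calculate the mean adapted setting minus the mean unadapted setting, which cancels any constant pull from the lines. Then take each person's matched-minus-mismatched difference, with needle-to-needle adaptation as a yardstick. Wider scatter among lines would suggest a harder task.

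The evidence is limited and comes from clockwise-or-counterclockwise judgments, so check the size of the benefit with your dial before committing.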